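A strong, fast-running LC3B band looks like proof that this protein has been attached to lipid. Yet the activating enzyme makes a soluble intermediate that can run in the same place, even with no membranes present. Pelleting the membranes distinguishes them. In general, reaching the predicted position does not establish that something is the predicted product.

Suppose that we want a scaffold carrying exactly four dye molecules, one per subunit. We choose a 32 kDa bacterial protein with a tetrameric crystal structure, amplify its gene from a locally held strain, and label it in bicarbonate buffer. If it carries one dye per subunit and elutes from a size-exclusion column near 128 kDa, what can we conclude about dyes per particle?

Like the fast band, this peak is identified only by mobility, which different species can share. A compact hexamer could stand in for the tetramer as the intermediate does for lipidated LC3B. We would then claim four dyes on particles carrying six. Pelleting offers no equivalent test, because both assemblies are soluble.

Four remains provisional, however well the column and crystal agree. A single cysteine difference between strains can reorganise a protein, so check the clone against the structure's sequence and compare reducing with non-reducing SDS-PAGE. Weigh the labelled particles by mass photometry near 100 nM and by native mass spectrometry at several higher concentrations. If disulfide dimers are present, compare masses with and without DTT before assigning a dye count.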